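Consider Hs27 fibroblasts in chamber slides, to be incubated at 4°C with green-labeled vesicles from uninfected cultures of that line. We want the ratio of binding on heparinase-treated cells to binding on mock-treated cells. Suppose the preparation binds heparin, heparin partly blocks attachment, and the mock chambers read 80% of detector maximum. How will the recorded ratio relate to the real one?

The 80% setting leaves little room above it. For mock signal M, true fold change F and ceiling C, an ideal detector records the smaller of FM and C. The measurable ratio therefore stops at C/M, here 1.25.

Yet in this system, heparin's effects notwithstanding, digesting heparan sulfate from either surface makes F about 2 to 2.5. Since laboratories' results differ, measure F yourself in repeated, equally dosed mock and digested pairs. Lower their shared gain until M sits several-fold below C, a fall remains detectable, and no chamber saturates.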